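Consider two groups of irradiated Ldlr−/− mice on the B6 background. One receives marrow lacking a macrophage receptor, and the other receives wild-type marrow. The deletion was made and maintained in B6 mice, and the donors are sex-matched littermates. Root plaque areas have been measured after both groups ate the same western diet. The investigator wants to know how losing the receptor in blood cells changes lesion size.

Because grafts supply plaque macrophages, write each group's mean as

M = baseline + donor background + alloreactivity + deletion effect.

Subtracting gives

ΔM = Δbackground + Δalloreactivity + deletion effect.

Between BALB/b and B6 donors, the first term can apparently outweigh the second, so isolating alloreactivity requires one donor's marrow with and without T cells. Evidence across laboratories is mixed, so check marrow-only groups whenever strains differ.

Here, B6 littermates donate to B6 hosts, and both terms vanish. Thus ΔM estimates the deletion effect. Report the knockout mean minus the wild-type mean with its ordinary confidence interval.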